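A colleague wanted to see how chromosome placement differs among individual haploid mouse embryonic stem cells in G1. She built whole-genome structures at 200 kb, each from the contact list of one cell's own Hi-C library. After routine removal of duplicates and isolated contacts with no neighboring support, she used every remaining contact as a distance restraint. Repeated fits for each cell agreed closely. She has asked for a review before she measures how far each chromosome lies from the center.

The measurement can go ahead. With radial positions, a reviewer should ask whether rare contacts between chromosomes were lost. That happens when a population is fitted to a bulk probability map and pairs below a cutoff are dropped. Such pairs collectively hold chromosomes in place, which is why 1,000 diploid models at 200 kb call for an interchromosomal cutoff near 0.002, with even 0.008 leaving out too much.

Here, however, each structure comes from a single cell's contacts. A contact retained in that cell becomes a restraint however seldom it occurs in other cells. No population probability was thresholded, so there is no such cutoff to lower. Her filter for isolated contacts serves the ordinary purpose of removing likely artifacts and should stay.

She should calculate each bead's distance from the structure's centroid, scale it by the structure's radius and average by chromosome. As usual, she should exclude poorly restrained regions and report the spread among repeated fits alongside the differences between cells. Chromosome painting would provide an independent check of the overall trends.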